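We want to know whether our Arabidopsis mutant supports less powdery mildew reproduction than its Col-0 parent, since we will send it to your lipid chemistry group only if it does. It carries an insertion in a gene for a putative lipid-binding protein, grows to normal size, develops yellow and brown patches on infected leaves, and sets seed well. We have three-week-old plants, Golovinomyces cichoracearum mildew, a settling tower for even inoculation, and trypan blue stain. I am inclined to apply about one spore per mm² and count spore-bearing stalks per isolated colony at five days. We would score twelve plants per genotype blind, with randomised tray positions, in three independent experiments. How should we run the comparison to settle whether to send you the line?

The yellow and brown patches suggest that your mutant may respond to mildew by killing its own tissue. Powdery mildew needs living cells, so that could restrict reproduction, although the patches could also be damage that gives no protection. Your comparison needs to let that response develop before you judge it.

One spore per mm² keeps colonies separate, but it also sets how strongly the plant is provoked. Each young colony feeds from only a few epidermal cells, leaving most of the leaf untouched. If the patches require many neighbouring infections, sparse colonies could grow equally well on both genotypes, even though the mutant would support far fewer spores under heavier infection. Choosing isolated colonies reinforces that bias, and replication would only repeat it. Scoring at five days adds to the risk, because stalks are just beginning to form, and tissue death that develops later could cut off most subsequent spore production.

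Trypan blue stains dead plant cells as well as fungus, so lesions could obscure stalks. Their distinctive shape and position above the leaf surface should keep them countable, however, so I would not change the stain. Plant size could affect how many spores land, but your mutant grows normally, and the tower and randomised positions should even out exposure.

I think a false negative is a real risk with the sparse assay alone, though I cannot be sure that this mutant's response depends on density. Keep your blinding, twelve plants and three experiments, and add a heavily inoculated set, at several tens of spores per mm². At about eight to ten days, once patches have developed, wash spores from matched leaves and count them in a haemocytometer. Express the yield per leaf area measured before tissue collapses, since browned leaves lose water and fresh weight would inflate the mutant's value. Send us the line if it consistently supports less reproduction at either density, even if the isolated colonies look just like those on Col-0.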